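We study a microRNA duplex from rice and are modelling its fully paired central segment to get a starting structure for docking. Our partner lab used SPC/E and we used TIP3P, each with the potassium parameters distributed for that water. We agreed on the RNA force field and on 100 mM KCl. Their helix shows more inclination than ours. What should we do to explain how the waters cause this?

Test the potassium first, because agreeing on 100 mM did not fix how much binds. Your partners' version probably makes more major-groove and phosphate contacts, which can increase inclination. Trade ion files and rerun, so that each water is simulated with each file at matching box sizes and ion totals. Compare inclination, excluding two pairs per end, and count K⁺ within about 3.5 Å of RNA. If both follow the file beyond replicate scatter, ions are contributing. Average the file's effect on inclination across the two waters, and attribute only the leftover gap to water. This has been little tested across duplexes, so your reruns should decide.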